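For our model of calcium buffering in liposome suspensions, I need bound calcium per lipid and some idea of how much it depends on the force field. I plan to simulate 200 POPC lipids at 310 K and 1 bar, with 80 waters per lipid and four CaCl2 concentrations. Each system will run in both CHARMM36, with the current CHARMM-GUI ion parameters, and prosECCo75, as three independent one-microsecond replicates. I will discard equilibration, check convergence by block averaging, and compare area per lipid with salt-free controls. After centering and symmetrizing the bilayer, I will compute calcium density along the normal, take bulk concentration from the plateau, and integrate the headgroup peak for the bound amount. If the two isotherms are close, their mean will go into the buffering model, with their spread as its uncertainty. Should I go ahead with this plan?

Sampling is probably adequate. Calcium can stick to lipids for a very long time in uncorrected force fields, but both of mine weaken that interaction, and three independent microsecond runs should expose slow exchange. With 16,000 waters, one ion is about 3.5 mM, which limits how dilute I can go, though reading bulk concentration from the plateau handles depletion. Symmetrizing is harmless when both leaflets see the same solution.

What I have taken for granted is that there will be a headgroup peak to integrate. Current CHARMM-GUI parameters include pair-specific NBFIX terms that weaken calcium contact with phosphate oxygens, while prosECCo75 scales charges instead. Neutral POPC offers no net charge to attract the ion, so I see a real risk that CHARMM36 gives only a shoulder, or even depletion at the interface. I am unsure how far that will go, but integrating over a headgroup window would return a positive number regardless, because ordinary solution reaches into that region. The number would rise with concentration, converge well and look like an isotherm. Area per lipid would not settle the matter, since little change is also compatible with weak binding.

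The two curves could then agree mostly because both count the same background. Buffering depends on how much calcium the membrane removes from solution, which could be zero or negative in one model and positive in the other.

Suppose, though, that I subtract the background and the curves still agree. Could the models be binding different amounts anyway? They could, because subtraction says nothing about an ion's neighbors. NBFIX discourages calcium from touching lipid oxygens, yet leaves it free to linger among the wet headgroups with its water shell intact. One model might hold mostly coordinated ions and the other mostly hydrated ones at similar depths. I cannot predict the size of that difference, but the trajectories let me measure it.

The runs can go ahead, with direct contacts as the main readout. I will count each calcium once if it lies within the first coordination shell of any phosphate or carbonyl oxygen, taking the cutoff from each model's radial distribution function. Bound ions per lipid against plateau concentration will give two isotherms, which I will use as separate cases in the buffering model. I will also retain surface excess as a supporting measure of total accumulation, including any depletion.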